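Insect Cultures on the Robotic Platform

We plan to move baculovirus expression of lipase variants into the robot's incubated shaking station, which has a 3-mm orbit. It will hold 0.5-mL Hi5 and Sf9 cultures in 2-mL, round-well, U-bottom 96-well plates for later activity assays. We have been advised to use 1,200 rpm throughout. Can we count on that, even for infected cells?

Yes. With this plate and orbit, 1,200 rpm supports growth and 0.5-mL expression in both lines, and the station supplies the same motion.

1. Program 1,200 rpm from seeding onward, because Hi5 and infected Sf9 can settle at lower speeds.
2. Do not substitute a gentler preset based on healthy Sf9 growth. Infection swells the cells, and larger cells drop out of suspension more readily.
3. Have the script resume 1,200 rpm after virus addition and hold it until harvest, so that it covers the period when the cells are largest.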